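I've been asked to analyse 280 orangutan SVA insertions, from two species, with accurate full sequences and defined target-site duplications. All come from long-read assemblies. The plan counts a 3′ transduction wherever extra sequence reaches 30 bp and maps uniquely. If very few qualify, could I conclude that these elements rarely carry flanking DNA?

Incomplete 3′ ends would be most people's worry, but these insertions are fully resolved.

What bothers me is the automatic exclusion. When qualifying depends on looking typical, a whole class can vanish unexamined. Malaria researchers can lose the true adhesin by requiring that only adhesive parasites transcribe it. My uniqueness rule is similarly absolute, as is my floor, so a low count would show only that long, uniquely mapping events are scarce.

Human SVA transductions go down to roughly 9 bp, often just the source's target-site duplication. I suspect that orangutan ones do too. I'll compare short extras with the bases immediately after candidate sources' tails, using unrelated flanks as a chance control. For multiple hits, I'll exclude likely transduced siblings, with trailing poly(A) or enclosed with an SVA by one duplication pair, and see whether an origin remains.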